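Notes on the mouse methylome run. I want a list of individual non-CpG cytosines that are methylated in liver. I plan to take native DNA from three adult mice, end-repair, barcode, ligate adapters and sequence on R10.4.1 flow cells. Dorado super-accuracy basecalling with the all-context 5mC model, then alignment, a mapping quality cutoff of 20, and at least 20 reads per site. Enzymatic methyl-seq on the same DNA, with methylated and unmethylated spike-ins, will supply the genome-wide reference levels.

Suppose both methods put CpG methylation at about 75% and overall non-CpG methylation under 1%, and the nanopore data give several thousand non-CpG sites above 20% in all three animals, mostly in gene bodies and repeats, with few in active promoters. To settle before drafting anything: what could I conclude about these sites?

The global figures are as expected for liver, but agreement on averages does not validate individual sites. The genome has roughly a billion non-CpG cytosines across both strands, so a systematic error at a few per million would produce my whole list without moving the mean.

Is there a likely source of such errors? The pore current reflects several bases at once, so a methylated CpG can shift the signal assigned to a nearby unmethylated cytosine. With CpGs 75% methylated, there are plenty of opportunities. The same sequence and neighbouring methylation recur in every mouse, so neither three animals nor greater depth would remove this error. The distribution is no reassurance either: gene bodies and repeats are CpG-methylated and active promoters are not, which is exactly the pattern spillover predicts. Real non-CpG methylation could look similar.

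Enzymatic methyl-seq reads each base by conversion and does not share this artefact, so I should use it site by site. I will extract its counts at the candidates, require adequate coverage, exclude sequence variants that create CpGs, and compare against non-conversion in the unmethylated spike-in. I will also check whether candidates cluster within a few bases of methylated CpGs. Sites at 20% by nanopore but at background by conversion get dropped.

For now, these are reproducible candidate calls, and many may be false. Only those confirmed individually by conversion can be listed as methylated non-CpG cytosines.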